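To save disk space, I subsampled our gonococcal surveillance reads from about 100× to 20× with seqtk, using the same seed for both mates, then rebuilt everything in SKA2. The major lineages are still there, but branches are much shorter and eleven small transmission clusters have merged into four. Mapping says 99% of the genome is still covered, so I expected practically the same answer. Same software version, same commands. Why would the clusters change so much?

Most likely, 20× is too thin for SKA2's default read filters. A split k-mer must be seen five times and pass quality filtering. With 150 base reads and k of 31, 20× gives only about 16× k-mer coverage before errors and quality filtering, so many real k-mers drop out. Mapping breadth can count a base covered by just one read, which is why it still says 99%.

Each sample loses different k-mers, and ska align by default keeps only sites present in most samples. Modest losses can therefore remove over half the SNPs from the whole alignment. Lineages have plenty to spare, but clusters separated by a handful merge.

To confirm, compare per-sample k-mer counts with ska nk and alignment lengths between runs. Run ska cov on the subsampled reads to find the count that separates errors from real k-mers, probably about 3. Then rebuild a few merged clusters from the reads with that --min-count, lowering --min-freq at the alignment step if needed. Most missing SNPs should return, possibly with an occasional false one, so check against your 100× distances.

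For surveillance calls, go back to the full reads and keep the original clusters. To save space, archive the reads in ENA or SRA and keep the full-depth .skf files locally, or test whether 50 to 60× reproduces all eleven clusters. If the originals are gone, rebuild everything with the tuned count or map the 20× reads to a close reference, mask recombination and treat borderline links as provisional.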